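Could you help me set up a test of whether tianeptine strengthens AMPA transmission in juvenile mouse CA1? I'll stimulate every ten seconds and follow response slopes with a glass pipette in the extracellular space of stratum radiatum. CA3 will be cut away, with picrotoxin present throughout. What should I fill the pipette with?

Disinhibition is the obvious concern with an opioid, but your picrotoxin already blocks GABA-A receptors.

The other question is whether your electrode changes what it measures. A probe that drains away a natural brake leaves a drug nothing to release. Whole-cell pipettes can do this to polyamines, enlarging AMPA currents and concealing tianeptine's effect even at −70 mV. Such recordings call for 100 µM spermine and, since labs' results are mixed, a comparison without it.

That loss requires an opening into the cell, however. Your tip sits outside, so the neurons keep their polyamines. Fill it with ordinary artificial cerebrospinal fluid, collect a steady submaximal baseline, apply 50 µM tianeptine, and compare slopes after 10–20 minutes.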